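Dear colleague,

Skim the literature on light-polymerised peptide fibres and you might think that the firmest starting gel must react best, since the molecules need to line up. Yet acidifying them to force assembly can give less polymer than leaving them as a runny, neutral solution, probably because the reaction requires one particular packing.

Strengthening a preparatory step can thus spoil the step that follows it. Now to your question.

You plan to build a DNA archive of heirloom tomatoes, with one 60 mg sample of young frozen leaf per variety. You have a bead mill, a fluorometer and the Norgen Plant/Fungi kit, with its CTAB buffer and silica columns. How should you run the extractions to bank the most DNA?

You too must decide how hard to push a preparatory step, and pushing can cost you downstream. Heating the lysate corresponds to adding acid, and column binding to polymerisation. The chemistry is unrelated: heat may bring out polysaccharides that obstruct binding, although this hasn't been established. Adopt the customary 65°C and you would bank less DNA, perhaps blaming the small samples.

With this kit, young tomato leaves give around 40% more DNA without heating. Vortex the fine powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. Leave it for ten minutes at about 25°C, inverting two or three times. Don't go colder, as CTAB can precipitate. Then add 100 µL Binding Buffer I, ice for five minutes, and complete the kit's procedure.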